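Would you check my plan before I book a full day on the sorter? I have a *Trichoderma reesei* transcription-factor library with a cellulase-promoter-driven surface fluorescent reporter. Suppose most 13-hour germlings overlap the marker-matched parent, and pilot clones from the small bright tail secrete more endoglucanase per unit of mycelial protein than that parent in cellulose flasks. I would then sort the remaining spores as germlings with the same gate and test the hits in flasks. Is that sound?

Sorting germlings is the usual approach, and its weakness is that it misses differences that appear only later. A glycosylation and protein degradation library can look parental at that age despite containing hypersecretors, which is a reason to examine protoplasts after 72 hours on cellulose. In your case, however, the bright germlings would already be yielding clones that pass flask assays. The early signal is doing its job, so you have no need to spend an extra week on protoplasts. Go ahead with the same gate, and confirm each hit against your matched parent.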